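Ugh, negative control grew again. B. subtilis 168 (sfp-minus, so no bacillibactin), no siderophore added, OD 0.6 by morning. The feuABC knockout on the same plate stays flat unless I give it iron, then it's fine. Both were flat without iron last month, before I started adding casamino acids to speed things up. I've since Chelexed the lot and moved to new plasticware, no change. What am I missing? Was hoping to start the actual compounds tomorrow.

My first suspect is the casamino acids. They can carry catechol-like compounds that deliver iron through a catechol importer, so your control may not be ligand-free. That fits the timing and the knockout needing iron, though the effect is known in staphylococci and needs testing for FeuABC. The other strong candidate is the cells themselves. Without Sfp, 168 can't finish bacillibactin, but it still secretes 2,3-dihydroxybenzoate (DHB) and its glycine conjugate, itoic acid. These weak siderophores feed FeuABC, and casamino acids could boost their production. Chelex removes metals, so don't count on it or new plastic to fix either.

For tomorrow, go back to last month's medium and accept the slower growth. Grow tonight's starters without casamino acids too, wash twice, and inoculate at about OD 0.005 to limit carryover. Include both strains with vehicle, with iron, and with a known FeuABC substrate such as bacillibactin or enterobactin at 1 to 10 µM. If the vehicle wells stay flat, iron rescues both and the siderophore rescues only 168, you can trust the run.

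To find the source, try a mix of purified amino acids, including tryptophan, in spare wells. Continued growth points to the cells, while flat wells implicate the casamino acids, provided that the mix supports good growth with iron. Also run an Arnow catechol assay on today's 168 supernatant alongside uninoculated medium, with DHB standards. Color in the supernatant alone supports secretion, though a negative won't exclude traces in the medium.

If you need the casamino acids for speed, keep to one lot, titrate EDDHA from about 0.5 to 20 µM and take the lowest dose that flattens 168 while your positive control still grows. It competes well against DHB, but could also mask your weaker compounds, so retest negatives without it.

The lasting fix for secretion is a dhbA deletion in both strains, and the Bacillus Genetic Stock Center has the single knockout. Deleting dhbF would leave DHB production intact. If the dhbA mutant still grows, the supplement is the likely source, and you should switch to defined amino acids.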